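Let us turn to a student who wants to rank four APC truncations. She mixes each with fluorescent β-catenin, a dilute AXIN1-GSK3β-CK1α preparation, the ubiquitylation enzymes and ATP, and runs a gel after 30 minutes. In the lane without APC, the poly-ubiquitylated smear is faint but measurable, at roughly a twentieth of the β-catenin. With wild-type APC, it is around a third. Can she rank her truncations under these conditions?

Yes, she can. Trouble arises when AXIN1 and its kinases modify so much β-catenin alone that APC has little left to add. Variants then look alike, and you would partially inhibit GSK3 in every tube to separate them. But look at her lane without APC. Conversion is low, and even wild type leaves plenty of substrate. Her window is already wide, so she needs no inhibitor. She should run three independent experiments as she is, subtract the no-APC fraction from each variant's modified fraction, and divide by the same difference for wild type.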